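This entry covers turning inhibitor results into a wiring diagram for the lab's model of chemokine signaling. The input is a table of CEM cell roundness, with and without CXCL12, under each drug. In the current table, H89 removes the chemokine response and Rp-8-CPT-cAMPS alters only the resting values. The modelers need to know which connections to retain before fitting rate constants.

Such tables can arise when stimulated cAMP outcompetes the Rp antagonist, hiding a real PKA connection.

1. Repeat with three- to fourfold less CXCL12 and unchanged antagonist, because weaker stimulation can restore inhibition. Vehicle cells must still respond.
2. Subtract treatment-matched baselines, because inhibiting PKA itself rounds cells.
3. Measure cAMP before assigning its arrow a sign. CXCL12 promptly increases it in CEM cells, partly through calcium, despite Gi coupling.
4. Mark PKA as unresolved until the titration, activation timing and the anchoring blocker Ht31 agree, because dose dependence alone is thin evidence.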